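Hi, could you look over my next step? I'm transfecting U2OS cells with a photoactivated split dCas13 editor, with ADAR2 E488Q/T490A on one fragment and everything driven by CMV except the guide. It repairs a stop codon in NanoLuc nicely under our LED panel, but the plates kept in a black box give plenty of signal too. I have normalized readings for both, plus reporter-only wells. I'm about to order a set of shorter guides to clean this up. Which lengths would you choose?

Ordering now could leave you with weaker induction and nearly the same leak. Overexpressed hyperactive ADAR2 can repair your reporter without a guide, and the guide often adds little.

First measure the reporter alone (R), the reporter with only the deaminase fragment (A), and the complete dark system (D), matching deaminase expression. If (A−R)/(D−R) is large, compare wild type and E488Q with your E488Q/T490A, which tends to raise both induced editing and leak. Keep the variant with the best light-to-dark ratio that still edits enough, and tune guides afterward.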